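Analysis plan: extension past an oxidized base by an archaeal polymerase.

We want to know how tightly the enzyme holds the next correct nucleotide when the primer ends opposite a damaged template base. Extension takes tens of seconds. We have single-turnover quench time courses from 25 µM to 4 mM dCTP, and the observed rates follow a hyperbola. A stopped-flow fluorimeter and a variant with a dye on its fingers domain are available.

Measure binding independently of product formation. Even when release is much faster than chemistry, the rate midpoint, K½, can lie severalfold to roughly tenfold above the net Kd. A second, weakly bound nucleotide may accelerate incorporation after the active site fills, without visibly distorting the hyperbola.

1. Confirm that the dye preserves activity and fidelity and responds to dCTP. Block chemistry with a dideoxy primer, keeping DNA in excess over enzyme. Avoid nonhydrolyzable nucleotides, which can be poor mimics.

2. Titrate dCTP at equilibrium, starting far below K½. Correct for dilution and inner-filter absorption, then fit the net Kd.

3. Record stopped-flow binding from tens of micromolar to several millimolar at constant free magnesium. Fit kobs = kclose[N]/(Kground + [N]) + kopen, where [N] is the dCTP concentration and Kground is the dissociation constant before closure.

4. Measure release by trapping free dCTP with excess unlabelled enzyme on extendable DNA. Check that this rate matches kopen and that Kground/(1 + kclose/kopen) matches the titration.

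5. Repeat the stopped-flow series to completion with the normal 3′-OH primer, and collect matching quench data to expose dideoxy artifacts.

6. Fit all raw data globally by numerical integration, sharing constants between primers only where the data permit. Add steps only when simpler models fail. Extra equilibrated conformations cannot explain a gap alone, so test a nucleotide-activated branch if one persists. Check every parameter with confidence contours.

7. Calculate the flux through any added branch, which may matter mainly above cellular concentrations.

We will report ground-state Kd, net Kd and K½ separately, naming the primer for each. If the dye gives no usable signal, we will report K½ only as Km. Evidence for activation is limited to one polymerase and one mismatch, and the second site is inferred from fitting, so our own comparison will decide whether the branch is needed.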